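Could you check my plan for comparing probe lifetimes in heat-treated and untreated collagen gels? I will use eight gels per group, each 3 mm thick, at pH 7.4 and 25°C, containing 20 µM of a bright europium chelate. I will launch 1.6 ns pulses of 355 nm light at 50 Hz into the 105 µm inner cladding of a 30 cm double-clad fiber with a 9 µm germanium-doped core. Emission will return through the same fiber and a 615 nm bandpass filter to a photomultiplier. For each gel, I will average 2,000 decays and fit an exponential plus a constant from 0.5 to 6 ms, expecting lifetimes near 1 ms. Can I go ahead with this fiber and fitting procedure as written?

The main question is whether the fiber adds light that survives into your fitting window. Launching into the inner cladding still exposes the germanium-doped core, whose defects can luminesce under 355 nm excitation. That could spoil a nanosecond measurement in the blue. However, the main germanium emission lies near 400 nm and decays in roughly 0.1 ms, so your filter rejects most of it and your delay allows about 0.5/0.1 = 5 lifetimes for the rest to fade. Red silica defect emission can pass the filter, but lasts only tens of microseconds. Collagen fluorescence disappears within nanoseconds.

Carryover between pulses is also negligible. At 50 Hz, the spacing is 1,000/50 = 20 ms, far longer than your expected lifetime. The signal should be close to baseline by 6 ms, so the constant will be reasonably constrained.

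Heating can change gel turbidity, so the groups may return different amounts of light. That changes the fitted amplitude without changing the lifetime, provided the detector stays linear. A stronger prompt flash could disturb the photomultiplier in one group even if a clear probe solution measured perfectly, but the bandpass filter and long delay make this unlikely. The bright europium emission does pass the filter, however, and could compress the early signal if the gain or count rate is too high.

Finally, heated collagen could bind the chelate differently or change its exposure to water. With pH and measurement temperature matched, that would be a real change in the probe's environment, which is what you are comparing. Distinct bound and free populations could give two lifetimes, but nothing stated calls for a more complicated model in advance.

Yes, go ahead with the fiber and fit as written. I am fairly confident that you will obtain lifetimes with negligible fiber bias. As one precaution, attenuate the emission from your brightest gel and confirm that its fitted lifetime stays the same.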